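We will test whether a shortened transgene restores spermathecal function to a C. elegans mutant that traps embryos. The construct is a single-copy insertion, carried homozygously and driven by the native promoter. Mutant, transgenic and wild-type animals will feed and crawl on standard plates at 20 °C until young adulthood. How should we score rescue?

Mosaic inheritance is the usual concern, but the homozygous insertion removes it. What matters more is that two forces may move the same embryo. When a substitute can deliver the outcome, a faulty mechanism looks sound, much as poorly coordinated mice can cross a beam in normal time by crawling instead of walking.

Here body wall contractions might empty a spermatheca that is only partly repaired, so counting killed animals could overstate rescue. Such help is unproven, but a knockdown can show normal occupancy and still fail most transits under immobilization.

1. Use occupancy as a first indication only.
2. Immobilize at least ten live animals per strain on 5% agarose with 0.05 µm polystyrene beads.
3. Film first ovulations until exit or for 30 minutes, scoring unfinished transits as failures. Wild type should almost always finish.
4. Report rescue as complete only if occupancy, failures and timings all resemble wild type.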